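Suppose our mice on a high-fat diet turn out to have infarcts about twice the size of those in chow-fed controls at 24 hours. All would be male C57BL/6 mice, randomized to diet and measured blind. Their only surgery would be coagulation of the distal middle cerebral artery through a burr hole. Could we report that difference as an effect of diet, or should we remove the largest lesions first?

Discarding the largest lesions as surgical artifacts would understate the difference. Lesions can double for a surgical reason in mouse filament occlusion, where closing the common carotid can also infarct the posterior cerebral artery territory. Results there differ between labs, so those surgeons should check their own mice for hippocampal and thalamic infarcts. Your burr-hole operation involves neither carotid closure nor a filament, so that explanation does not apply. Keep every animal that meets your preset criteria, correct for swelling as usual, and report the diet effect with its confidence interval.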